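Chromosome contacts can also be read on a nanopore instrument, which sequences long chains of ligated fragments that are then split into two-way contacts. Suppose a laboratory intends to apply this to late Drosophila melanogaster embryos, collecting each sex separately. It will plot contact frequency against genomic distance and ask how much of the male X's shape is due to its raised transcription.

Most analysts would first equalise read coverage and attribute whatever difference remains to dosage compensation. This excludes depth, but it still compares a lone chromosome with chromosomes lying alongside their homologs. In conventional Hi-C of these embryos, the male X slope is about 0.1 less negative, probably in part because it is unpaired. Changing the sequencer does not give it a partner.

Treat pairing as its own variable. After downsampling raw reads to equal coverage, bin contacts at 25 kb and balance each chromosome without its first two diagonals. Fit log P = a + b log s between 50 and 375 kb, where P is the median signal at separation s. Do this separately for active and inactive chromatin, since active regions decay more slowly even when paired. Compare each male X slope with its autosomal and female X counterparts.

When only the active slope departs beyond replicate variation, pursue activity first. When both depart, disrupt compensation while leaving the X single, and credit compensation with the change that this produces.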